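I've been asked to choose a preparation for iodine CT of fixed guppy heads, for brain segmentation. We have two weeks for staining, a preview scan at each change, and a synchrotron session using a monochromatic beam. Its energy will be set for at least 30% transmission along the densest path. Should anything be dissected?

Getting stain through a closed skull needn't worry me, since two weeks is ample for heads this small.

I do notice that the brain will share ray paths with much stronger absorbers. Lenses soak up iodine, and on a tube scanner they shift the beam's spectrum, casting bands across neighbouring tissue. There I would remove both before staining, through slits at the corneal margin, and leave the eye cups.

But hardening requires a mixture of energies, so that some can be lost faster than others. Our beam has only one, and the transmission setting ensures that plenty gets through the lenses.

I'll stain the heads whole in 1% iodine and 2% potassium iodide, refresh it daily, and stop when the slowest brain region is clearly outlined.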